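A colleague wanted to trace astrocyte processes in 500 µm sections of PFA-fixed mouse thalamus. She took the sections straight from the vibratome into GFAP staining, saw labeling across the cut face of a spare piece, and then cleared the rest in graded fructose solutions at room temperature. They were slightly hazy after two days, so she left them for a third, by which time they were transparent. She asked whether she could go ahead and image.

She can. A third day matters when 500 µm acrylamide-embedded sections sit in 200 mM SDS at 37°C before staining. There, labeling peaks at one to two days and then becomes shallower, probably because epitopes are damaged, so each antibody's depth profile should decide the timing. Labs disagree on that effect, and anyone using SDS should check it locally.

Her sections never met SDS. Fructose clears by matching refractive index, and her antibody had already reached the center. Waiting for transparency was reasonable, and she should image as planned.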